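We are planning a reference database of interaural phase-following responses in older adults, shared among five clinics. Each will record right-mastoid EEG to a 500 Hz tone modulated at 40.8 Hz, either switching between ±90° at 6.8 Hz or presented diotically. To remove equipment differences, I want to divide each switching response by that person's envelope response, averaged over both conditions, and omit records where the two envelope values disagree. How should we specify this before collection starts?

Change the modulation rate first. At 40.8 Hz, the measured envelope response averages larger with switching than without, despite identical envelopes. Pooling would inflate your denominator, and your exclusion rule could remove sound records. At 81.6 Hz, the conditions do not detectably differ.

Have each clinic pilot that rate, checking noise, rejection rates and that the denominator is well above noise. Then test whether the ratio actually reduces differences between clinics. Faster modulation also enlarges the switching response, so never pool the two rates. Specify 81.6 Hz modulation with 6.8 Hz switching everywhere.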